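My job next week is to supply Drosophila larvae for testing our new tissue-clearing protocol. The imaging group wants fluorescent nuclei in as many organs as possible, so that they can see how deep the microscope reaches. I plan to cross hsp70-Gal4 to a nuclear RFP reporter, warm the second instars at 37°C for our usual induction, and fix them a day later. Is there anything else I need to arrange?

I must give the heat shock, since that is what spreads the label through the body. I would withhold it if I were driving hid to obtain living larvae without salivary glands. For that purpose, the third-chromosome insertion is useful precisely because its unheated expression is confined to the glands.

But my cross carries only harmless RFP, and the imagers want it everywhere. Glands that light up early will not spoil a test of imaging depth. I will book the water bath, induce as usual and fix the following day.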